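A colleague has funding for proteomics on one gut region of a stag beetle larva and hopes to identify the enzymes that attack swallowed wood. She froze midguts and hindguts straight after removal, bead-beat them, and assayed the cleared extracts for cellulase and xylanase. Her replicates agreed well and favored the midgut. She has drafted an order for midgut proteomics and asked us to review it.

The order should wait, because these assays may have selected the wrong sample. As much as four-fifths or so of midgut activity can stay with the tissue, where it probably finishes off soluble fragments. Hindgut activity is mostly mixed with the food. She could spend her budget identifying enzymes that never encounter wood.

She should dissect fresh larvae, slit each region in cold buffer at its luminal pH, and open the midgut's peritrophic membrane. The contents must be rinsed away from the wall, without scraping, before either is bead-beaten. After centrifuging, she should keep each supernatant, wash the pellet with protease inhibitors, and extract it with mild detergent, since wood retains enzymes.

She should then sum the two extracts' total activities per gram of larva, combine the hindgut compartments, and submit contents from whichever region has more luminal activity.

The midgut may still win, as evidence for reversed rankings is narrow. If the contents hold a similar share of activity in both regions, her original choice stands.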